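An NADH oxidation assay is meant to report the activity of respiratory complex I. Preparations from the yeast Yarrowia can carry a second enzyme that also consumes NADH, so dead mutants look active. An enzyme-free blank misses this, but a substrate that essentially only complex I accepts avoids it.

Drug disappearance is meant to report metabolism by liver membranes. Yet a greasy drug can also vanish without being metabolised, by amounts that differ between preparations for unknown reasons. Measuring the metabolites is then safer. In each assay, an uneven extra contribution passes for the thing sought.

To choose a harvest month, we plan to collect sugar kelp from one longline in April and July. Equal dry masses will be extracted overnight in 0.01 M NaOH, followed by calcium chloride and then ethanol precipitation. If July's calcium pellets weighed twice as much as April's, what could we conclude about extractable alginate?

This comparison also rests on a total with several sources, whose shares need not stay constant. Pellet weight corresponds to NADH consumed or drug lost, and other precipitated solids to the unwanted contribution. Both months would be overestimated, perhaps unequally, so we could pick the wrong one. No kelp-free blank can reproduce material that comes from the kelp.

We could conclude only that July gives more calcium-precipitated solids. After mild alkali these can be mostly non-alginate, with fucose exceeding mannuronic acid. Sparse evidence suggests a severalfold overstatement, possibly tenfold or more. To compare months:

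1. Wash, dry and weigh both precipitates, as alginate can remain dissolved until ethanol is added.
2. Hydrolyse portions, alongside a known alginate, in 72% sulfuric acid at 30 °C, then 4% at 121 °C, for an hour each.
3. Measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography.
4. Compare alginate per gram of dry kelp, using precipitate mass × summed, recovery-corrected uronic acid fractions × 0.907.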